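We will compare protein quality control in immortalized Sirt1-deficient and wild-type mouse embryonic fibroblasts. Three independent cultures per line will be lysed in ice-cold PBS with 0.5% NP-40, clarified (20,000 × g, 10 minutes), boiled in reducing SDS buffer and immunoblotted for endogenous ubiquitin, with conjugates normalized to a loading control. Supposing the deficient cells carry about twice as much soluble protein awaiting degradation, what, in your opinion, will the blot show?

I start with what the antibody sees, which is ubiquitin attached to proteins of many sizes. Most proteins queued for the proteasome carry such chains, so a larger queue should darken the high-molecular-weight smear. Since the supposed excess is soluble, it should stay in the NP-40 supernatant through the spin.

Could the lines simply differ in ubiquitin supply? Separately immortalized lines can, but conjugation depends mainly on substrates, ligases and removal of the chains, and cells buffer their free ubiquitin through recycling and stress-induced synthesis. To erase a twofold difference, the deficient cells would need to be so short of ubiquitin that tagging became limiting. Nothing here suggests that, and a modest supply difference is unlikely to do it. The free ubiquitin band near 8.5 kDa offers a useful check if the gel retains it.

I also wonder about deubiquitinases, because this buffer leaves them active and no inhibitor is listed. They can trim chains before boiling, but a short, ice-cold preparation normally leaves plenty of conjugates, and similar fractional losses in both lines preserve the ratio. Hiding the difference would require the deficient lysate to lose about half its signal relative to wild type, which seems unlikely with prompt, parallel handling. Adding fresh N-ethylmaleimide at 10–20 mM is cheap protection.

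I expect a visibly stronger high-molecular-weight ubiquitin smear in the Sirt1-deficient cultures after normalization. My rough estimate is 1.5- to 2-fold within the linear detection range, possibly short of the full doubling because some conjugates, such as ubiquitinated histones and signalling proteins, are unrelated to degradation. That would reflect the accumulation of soluble ubiquitinated protein, although it would not by itself distinguish faster production from slower clearance.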